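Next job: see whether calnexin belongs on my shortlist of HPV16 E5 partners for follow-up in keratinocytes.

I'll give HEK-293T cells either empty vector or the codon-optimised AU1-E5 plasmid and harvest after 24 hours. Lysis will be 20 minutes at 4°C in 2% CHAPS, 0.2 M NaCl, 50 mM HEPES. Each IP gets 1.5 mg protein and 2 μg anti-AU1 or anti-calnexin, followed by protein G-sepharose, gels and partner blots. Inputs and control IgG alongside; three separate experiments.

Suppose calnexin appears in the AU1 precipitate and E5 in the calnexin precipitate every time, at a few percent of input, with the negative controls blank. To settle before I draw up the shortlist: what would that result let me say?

I start from the fact that co-immunoprecipitation is simplest with soluble proteins, where lysis leaves separate complexes floating independently. E5 and calnexin both sit in the endoplasmic reticulum membrane, so I am relying on detergent to provide that separation. If they stayed in the same membrane fragment, either antibody would recover both, and the empty vector and IgG controls would still be blank.

How likely is that here? CHAPS is mild, but 2% is several times its critical micelle concentration, and with 0.2 M salt it is a conventional way to solubilise calnexin while preserving its partners. To explain the result, a few percent of each protein would have to remain in shared fragments after the lysate is cleared. I can't exclude that, but it isn't my leading explanation. Clearing thoroughly and reprobing for an unrelated, abundant ER membrane protein would check it cheaply.

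I also wonder about expression. A codon-optimised gene in 293T cells will make much more E5 than an infected keratinocyte does, and calnexin is a chaperone that could hold on to surplus hydrophobic protein. That might well increase the recovered fraction. To make calnexin a poor candidate, though, the association would have to be essentially absent at lower levels, and nothing here suggests that. The two proteins naturally share a compartment, and the keratinocyte work is precisely where that question gets tested. Recovery of a few percent doesn't trouble me, since it is ordinary for a detergent co-IP.

I could therefore say that AU1-E5 reproducibly associates with endogenous calnexin in CHAPS extracts of transfected HEK-293T cells, and I would put calnexin on the shortlist. Whether the contact is direct, has a function or persists at natural E5 levels would remain for the follow-up.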